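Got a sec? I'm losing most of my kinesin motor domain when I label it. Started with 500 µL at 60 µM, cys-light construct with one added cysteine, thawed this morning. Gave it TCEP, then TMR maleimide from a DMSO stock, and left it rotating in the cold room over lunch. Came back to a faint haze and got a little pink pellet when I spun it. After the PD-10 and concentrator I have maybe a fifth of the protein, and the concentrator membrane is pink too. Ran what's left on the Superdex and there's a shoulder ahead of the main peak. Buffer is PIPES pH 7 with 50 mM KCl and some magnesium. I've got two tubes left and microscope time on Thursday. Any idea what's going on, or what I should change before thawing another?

Your motor is aggregating, and my first suspect is the lack of nucleotide, since you don't list any. Kinesin heads are unstable once they lose their ADP. Put 100 µM ATP or ADP and 2 mM MgCl2 in every buffer, including the columns, and raise the KCl to 150 to 200 mM until you're ready for the assay.

Next is the dye. TMR is sticky, and a big excess or a local slug of DMSO can precipitate protein. Dilute the motor to 20 to 30 µM and mix in 1.5 to 2 equivalents promptly, keeping DMSO below 2%. Leave it on ice in the dark for one to two hours without rotating, because tumbling with an air bubble denatures protein too. Keep TCEP around 0.1 mM or desalt it away first, as it consumes maleimide, and quench with 1 mM DTT.

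The concentrator probably added to the loss, although free TMR also stains membranes. Spin the reaction hard, clean it up on a spin desalting column or go straight onto the Superdex, and skip concentrating. You should have plenty for microscopy.

Before committing a whole tube, thaw one, add ATP, spin it and try four 20 µL tests: your old buffer with DMSO alone or dye, and the new buffer with each. After an hour, spin and compare the supernatants on a gel. Loss without dye points to buffer or protein, while loss only with dye points to TMR. Label the rest that day using whichever worked. If TMR still drops it out, switch to a more soluble maleimide such as Alexa Fluor 555, which suits the same filters.

Keep today's main peak, minus the shoulder, and add ATP now, since it may be enough for Thursday. Binding it to microtubules with AMP-PNP, pelleting and releasing with ATP and salt will select working heads. Snap-freeze small aliquots with 10 to 20% sucrose.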